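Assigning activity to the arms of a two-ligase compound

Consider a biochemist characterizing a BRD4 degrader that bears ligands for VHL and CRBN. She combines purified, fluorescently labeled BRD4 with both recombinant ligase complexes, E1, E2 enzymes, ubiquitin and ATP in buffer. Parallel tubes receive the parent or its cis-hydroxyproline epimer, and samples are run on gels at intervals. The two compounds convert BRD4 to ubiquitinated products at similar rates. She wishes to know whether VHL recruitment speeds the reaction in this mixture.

Direct comparison of the two compounds is appropriate here. It becomes unreliable in intact cells, where an epimer may cross membranes or accumulate better than its parent and make up for lost VHL binding through CRBN. That setting calls for testing the parent in knockout cells and checking exposure. This reaction contains only purified components in buffer, so there is no uptake step, and the experimenter sets the concentration that the ligases encounter. The standard procedure has five steps.

First, verify the identity, purity and concentration of both stocks. Prepare matching dilution series with the same final solvent content, staying within the range in which both compounds are soluble.

Second, dispense all reactions from one master mix. Include a vehicle tube and a tube without ATP to establish the background. Confirm that each ligase preparation is active with a suitable single-ligase degrader, since inactive VHL complex would also make the compounds look alike.

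Third, start the reactions together and quench aliquots at several early times. Quantify the ubiquitinated fraction of BRD4 in each lane, and take the slope of the linear portion as the initial rate. Late endpoints are less informative because fast and slow reactions may both have finished.

Fourth, plot initial rate against compound concentration. Estimate the maximal rate and the concentration giving half that rate, leaving out high doses at which the hook effect suppresses activity. Repeat with independently prepared mixtures to obtain the uncertainty.

Fifth, compare the curves. A slower or less potent epimer indicates that VHL recruitment benefits the reaction. Agreement within error means that the VHL arm adds no detectable activity beyond what the CRBN arm can supply.

If the similar rates hold across the titration, the biochemist can accept them at face value and report that VHL recruitment does not measurably accelerate ubiquitination. Her conclusion applies to the enzyme concentrations used, which she should state alongside it.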